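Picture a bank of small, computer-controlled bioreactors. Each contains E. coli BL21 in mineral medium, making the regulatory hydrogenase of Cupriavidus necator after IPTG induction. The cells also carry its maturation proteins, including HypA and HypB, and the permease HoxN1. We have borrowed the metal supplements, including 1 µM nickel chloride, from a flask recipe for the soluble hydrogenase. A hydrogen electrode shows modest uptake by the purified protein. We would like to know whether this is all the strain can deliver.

You cannot tell from one nickel concentration, however precise your electrode is. The borrowed dose suits the soluble enzyme in M9 autoinduction, where 1 µM is enough even without a permease, and 25–100 µM is useless or harmful. Yet the regulatory enzyme can keep gaining activity up to 100 µM with a permease present. Enzyme, medium and induction all differ, and nobody knows which is responsible.

So give your reactors 0, 0.3, 1, 5, 25, 100 and 500 µM, with three independent cultures per level. Keep induction, harvest and purification identical. Track growth, expecting trouble at 500 µM. Divide the blank-corrected hydrogen uptake, in µmol per minute, by milligrams of protein, and take the smallest dose that delivers the maximum.

Please don't treat added metal as a replacement for genes, either. With the soluble enzyme, it only partly makes up for missing HypA and HypB, and it cannot match a permease.

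Laboratories disagree here, and the 100 µM figure has had little replication. Check it against your own curve.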